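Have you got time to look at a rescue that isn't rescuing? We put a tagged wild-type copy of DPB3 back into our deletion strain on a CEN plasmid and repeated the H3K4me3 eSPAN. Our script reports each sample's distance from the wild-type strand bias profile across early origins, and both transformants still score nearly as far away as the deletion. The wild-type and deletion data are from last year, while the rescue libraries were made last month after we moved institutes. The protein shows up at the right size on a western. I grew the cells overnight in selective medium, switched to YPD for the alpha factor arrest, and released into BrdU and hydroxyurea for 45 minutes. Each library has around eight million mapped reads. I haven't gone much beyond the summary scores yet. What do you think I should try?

I suspect the comparison with last year's data. Plot signed bias around early origins for every sample, including BrdU inputs, because distance scores hide different problems:

- A noisy or differently sized bias region suggests changed labelling or fork progression. Reprocess everything together, normalise to inputs and score only replicated DNA.
- A deletion-like lagging bias suggests failed rescue. The tag may impair function, so try untagged DPB3 under its own promoter. Check plasmid retention by plating on selective medium and YPD, and integrate the gene if it's poor.
- A mirrored profile suggests a new kit or pipeline swapped the strands. IDT xGen UDI-UMI adapters, for example, may read out the nascent strand's complement. Confirm orientation with a deletion library made the same way, then rescore. A swap alone would barely change a nearly symmetric wild-type profile.

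If it's still ambiguous, repeat the rescue alongside wild type and deletion, both carrying empty vector, in one library batch.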